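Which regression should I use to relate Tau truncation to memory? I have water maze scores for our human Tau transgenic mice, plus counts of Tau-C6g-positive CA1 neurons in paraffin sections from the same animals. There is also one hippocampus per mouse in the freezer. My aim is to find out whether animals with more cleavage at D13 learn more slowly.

Ordinarily you would regress performance on cell counts, but these counts may not measure cleavage at all. Paraffin-embedded mouse brain stains with Tau-C6g even when the epitope is absent.

Before fitting anything, immunoblot the frozen hippocampi under denaturing conditions, with Caspase-6-cut recombinant human Tau as your reference. Quantify only Tau-sized Tau-C6g bands that appear in neither wild-type lysate nor uncut recombinant protein. Do not enter missing bands as zeros, since the blot can overlook truncated brain Tau and remains unproven in vivo. If no bands appear, your memory question stays open.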